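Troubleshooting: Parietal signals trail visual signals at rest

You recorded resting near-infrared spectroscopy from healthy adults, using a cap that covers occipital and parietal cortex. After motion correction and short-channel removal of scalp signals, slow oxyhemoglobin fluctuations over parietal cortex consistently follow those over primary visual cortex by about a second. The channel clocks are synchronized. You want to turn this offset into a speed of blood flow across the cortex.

These signals arise as local vessels respond to neural activity or pressure changes. Response timing varies by seconds and arterial arrival by only about half a second, so your offset most likely reflects a slower parietal response. Do not convert it to speed. Subtracting the global signal cannot be expected to remove it, because network signals carry similar delays. Findings across labs are mixed, so check in your setup. Drive visual cortex synchronously with a wide-field checkerboard and correlate the responding channels' lags with their resting lags. Agreement shows that the pattern needs no traveling trigger.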